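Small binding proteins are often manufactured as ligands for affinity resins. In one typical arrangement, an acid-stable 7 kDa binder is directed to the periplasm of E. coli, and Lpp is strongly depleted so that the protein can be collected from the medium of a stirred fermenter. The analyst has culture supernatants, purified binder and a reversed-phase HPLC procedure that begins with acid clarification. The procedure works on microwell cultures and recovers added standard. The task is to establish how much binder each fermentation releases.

Begin by dissolving whole supernatant in hot SDS sample buffer and quantifying the binder on a Tricine gel. Remove only the cells beforehand, because acid precipitation, filtration or ultracentrifugation may discard product. Load several dilutions, a purified standard series and a preinduction control, then stain with Coomassie. Within the linear range, the intact band's mass in micrograms divided by the microliters of original supernatant loaded is the titer in g/L.

The reason lies in the host envelope. Cells severely short of Lpp shed outer membrane vesicles, which probably carry periplasmic product and withstand acid extraction. Chromatography can then register almost nothing from a productive fermentation. Added standard remains outside the vesicles, so its recovery proves little, and success in microwells need not carry over to a fermenter.

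This behavior is known from a single fusion peptide, and enclosure is inferred, so test it for the binder. Analyze early, middle and late fermenter samples both ways, and accept HPLC only when all agree within replicate error. Otherwise, report the less precise gel value, noting that purification may recover less.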